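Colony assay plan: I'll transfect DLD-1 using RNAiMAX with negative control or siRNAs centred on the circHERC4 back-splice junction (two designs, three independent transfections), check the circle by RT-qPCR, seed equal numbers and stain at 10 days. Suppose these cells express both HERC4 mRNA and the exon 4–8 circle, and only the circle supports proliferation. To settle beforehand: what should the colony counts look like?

The obvious expectation is that both junction siRNAs lower circHERC4 and give fewer, smaller colonies than the negative control, since the circle supports proliferation.

What could undo that is the knockdown wearing off before staining. In dividing cells, siRNA silencing is usually strong for roughly four to six days and then fades, so the circle may have recovered by day 10. To erase the difference, however, the treated cells would have to catch up, or the controls would have to stop growing. Sparsely seeded control colonies keep expanding, and recovered cells have no reason to outgrow them. With DLD-1 doubling roughly once a day, losing even two early divisions leaves a colony about a quarter of the control size. Slower clones will then miss the usual 50-cell cutoff, and some may never establish. Fading knockdown can soften the effect, but it should leave a visible deficit.

The linear HERC4 mRNA should be largely spared, because each half of a junction-centred siRNA matches it over only about ten bases, too few for efficient cleavage.

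The obvious reading holds. With knockdown confirmed by RT-qPCR at about 48 hours, expect lower colony counts and smaller colonies with both designs across the three transfections, probably with the larger drop from the more effective siRNA. Some colonies will remain, and the exact reduction will depend on knockdown depth and how strongly growth relies on the circle.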